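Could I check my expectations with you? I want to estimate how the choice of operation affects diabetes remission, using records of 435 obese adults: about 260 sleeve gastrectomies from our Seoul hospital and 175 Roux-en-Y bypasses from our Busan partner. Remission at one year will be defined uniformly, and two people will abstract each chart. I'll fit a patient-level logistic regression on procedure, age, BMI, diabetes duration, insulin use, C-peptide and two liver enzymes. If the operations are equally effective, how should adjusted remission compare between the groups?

I'll start with the size of the noise. If remission is roughly 60%, groups of 260 and 175 give a standard error near five percentage points, so a 95% interval spans about ten points either way. There would be around 170 non-remitters, enough for eight predictors.

Next I wonder about patients at one hospital having correlated outcomes. Ordinarily I'd allow for centre, but every sleeve comes from Seoul and every bypass from Busan. I have no within-hospital comparison at all, so procedure and hospital are the same variable. A hospital term would be perfectly collinear, and neither a random effect nor clustered errors can separate them.

Could the hospital effect be large enough to matter? Remission depends on clinicians stopping medication, as well as on dietary support, referral patterns, HbA1c measurement and who returns for follow-up. I'd roughly guess that these could shift it by five to fifteen points, comparable to both the sampling uncertainty and a plausible difference between operations. A uniform definition and double abstraction won't equalise that care, and your covariates capture only part of the case mix. More patients would just estimate the combined difference more precisely.

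So I wouldn't count on an adjusted odds ratio near one, even with equally effective operations. It will reflect the remaining Seoul–Busan difference plus chance, in a direction I can't predict, and could be statistically significant. I'd report it as sleeve in Seoul versus bypass in Busan. To estimate the operation's effect, you need both procedures performed within the same hospitals, analysed with adjustment for centre.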